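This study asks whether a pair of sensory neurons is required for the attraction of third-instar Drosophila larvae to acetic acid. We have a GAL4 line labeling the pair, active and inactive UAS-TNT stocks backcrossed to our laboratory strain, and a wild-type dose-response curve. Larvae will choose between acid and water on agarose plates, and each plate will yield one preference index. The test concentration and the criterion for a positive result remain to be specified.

The active TNT strain can apparently weaken attraction without a driver, even after backcrossing and at doses that saturate wild-type responses. Inactive TNT is therefore an insufficient control. We will pilot each TNT line without a driver, plus the driver with inactive TNT, and fix the lowest concentration that attracts all three robustly and similarly. All four genotypes will then run together. We will conclude that the pair is required at that concentration only if post-hoc tests place silenced larvae below both driverless active TNT and the driver with inactive TNT.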